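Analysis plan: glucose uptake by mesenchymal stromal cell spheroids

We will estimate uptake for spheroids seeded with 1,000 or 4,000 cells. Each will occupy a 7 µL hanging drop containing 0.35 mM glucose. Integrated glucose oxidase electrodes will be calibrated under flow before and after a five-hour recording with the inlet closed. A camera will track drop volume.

Retained peroxide, the substance these electrodes actually detect, can make direct calibration underestimate uptake. We will therefore use direct calibration only if enzyme-free electrodes show little signal and cell-free drops read accurately, allowing for evaporation.

Failing that, we will model glucose and peroxide together. Background-subtracted current, multiplied by fractional volume V/V0, will be fitted to a·exp(−kP·t) + c·exp(−kt), with clearance kP measured separately using peroxide alone. Uptake will be (k − kE)·C0·V0·exp(−kt), where C0 is starting glucose and kE ≈ calibration slope/(Faraday's constant × V0). Endpoint glucose assays will test these otherwise unvalidated estimates.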